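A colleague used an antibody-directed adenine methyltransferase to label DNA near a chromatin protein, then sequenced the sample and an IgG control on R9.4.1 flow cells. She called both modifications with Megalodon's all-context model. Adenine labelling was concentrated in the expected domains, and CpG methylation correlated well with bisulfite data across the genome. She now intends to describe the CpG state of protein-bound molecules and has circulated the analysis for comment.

The quality check covers the whole genome, while the conclusion concerns only the molecules richest in 6mA. Megalodon's all-context model handles unlabelled DNA well, and that DNA can dominate an overall correlation. Where 6mA is abundant, it perturbs the current and the model loses much of its ability to distinguish methylated from unmethylated CpGs.

The essential revision is to replace those CpG calls. Nanopolish and nanoHiMe, both built on hidden Markov models, remain dependable on labelled DNA, and Nanopolish manages this without accounting for 6mA at all.

She should return to the raw signal, basecall in Guppy's standard high-accuracy mode, and map with minimap2. Running `nanopolish index` and then `nanopolish call-methylation` gives LLR = ln[P(signal | methylated) / P(signal | unmethylated)], with one value for each cluster of closely spaced CpGs. The methylated fraction is M / (M + U), where M counts calls with LLR ≥ 1.5 and U counts those with LLR ≤ −1.5.

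Next, she should evaluate 6mA on its own in windows near 50 bp, as narrower ones are less reliable. Her existing adenine probabilities can be averaged per window, though nanoHiMe is somewhat more accurate and does not resolve single adenines. She should try a range of thresholds, weighing sensitivity against the antibody-to-IgG ratio of positive-window fractions in peaks. For nanoHiMe, an LLR of 32 is a conservative first setting. Read identifiers and positions then tie the two marks together.

Finally, she should repeat the bisulfite check for labelled and unlabelled regions separately, adding mean signed differences because the direction of any bias is unknown. These recommendations rest on limited evidence involving one Megalodon model. If she favours another caller, she can prepare untreated, M.SssI-treated, Hia5-treated and doubly treated amplified DNA, and see whether its CpG accuracy survives the addition of 6mA.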